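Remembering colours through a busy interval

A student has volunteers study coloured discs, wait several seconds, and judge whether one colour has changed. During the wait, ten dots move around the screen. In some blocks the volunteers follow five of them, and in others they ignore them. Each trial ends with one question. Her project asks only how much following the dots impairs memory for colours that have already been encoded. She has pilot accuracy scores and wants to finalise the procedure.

Placing one task inside another causes trouble when the aim is to show whether each interferes with the other. The inner task may receive priority, so that memory absorbs the cost and tracking looks falsely independent. That question requires a common start, simultaneous probes and a single question revealed afterwards.

This student, however, asks only about the loss of colours already encoded. No conclusion rests on an absent tracking cost, and her ordinary sequential design is appropriate. Presenting colours and tracking cues together could introduce competition during encoding, which would blur the effect she wants. She should proceed as follows.

1. Calibrate memory set size and dot speed for each volunteer, with about 50 broadly spaced and 50 near-threshold trials per task. Aim for 70% correct, so that practice brings about 75%.
2. Show the colours alone, then turn the discs white.
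3. Ring five dots, remove the rings and run the motion for several seconds, keeping objects at least 2.5 degrees apart.
4. On memory tests, restore the colours, replacing one on half the trials. In tracking blocks, unpredictably ask about a ringed dot instead on some trials, to confirm that volunteers are tracking.
5. Keep the displays and delay identical in blocks where the dots are ignored.
6. Collect roughly 250 memory responses per condition from each volunteer, and fit an individual logistic regression with tracking load as the predictor.

The memory cost is logit(accuracy when ignoring) − logit(accuracy when tracking), where logit(p) = ln[p/(1−p)]. For scale, a cost of 0.6 takes 75% correct down to 62%.

Finally, she should check that baselines stayed below ceiling and that individuals agree with the group in direction. She can then report the result directly as the effect of tracking on retained colours under her instructions.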